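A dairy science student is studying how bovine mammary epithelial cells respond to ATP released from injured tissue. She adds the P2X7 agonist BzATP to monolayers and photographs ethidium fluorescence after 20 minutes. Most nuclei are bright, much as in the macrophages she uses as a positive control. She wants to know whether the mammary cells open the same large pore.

**1. Do the matching counts answer her question?**

No. The canonical pore passes cations up to roughly 900 Da, but ethidium is small enough to enter through more restricted routes. Cells can match the macrophages in ethidium counts and still exclude a larger dye.

**2. What should she measure next?**

She should test ethidium and the larger TO-PRO-3 in parallel wells of both cell types, using vehicle, BzATP, and BzATP plus a selective P2X7 antagonist. She should image every few seconds for at least 20 minutes at 37°C and stable pH. Ignoring shedding cells, she can score positives above each dye's vehicle mean plus three standard deviations. She also needs onset times, because a final photograph hides delayed entry.

**3. How should she interpret the outcome?**

Antagonist-sensitive entry of both dyes supports the canonical pore. If only the macrophages admit TO-PRO-3, her cells show ethidium permeability without detectable large-pore formation under these conditions. Longer or stronger stimulation will help check for slow entry. If even the macrophages exclude it, the assay needs repair.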